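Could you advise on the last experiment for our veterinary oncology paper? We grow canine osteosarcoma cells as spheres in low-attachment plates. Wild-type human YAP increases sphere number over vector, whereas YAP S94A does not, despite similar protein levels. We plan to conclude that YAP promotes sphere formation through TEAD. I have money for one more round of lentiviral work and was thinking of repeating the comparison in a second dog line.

Spend that round on TEAD knockdown in your current line. S94A also weakens association with SRF, so repeating it would leave the partner unidentified. In mammary cells, the mutant can eliminate a sphere response that TEAD depletion enhances. Evidence for that mechanism is narrow, and your bone tumor cells need their own test.

1. Identify the expressed TEAD paralogs and target them together with hairpins matched to the dog transcripts.
2. Give vector and wild-type YAP cells either control or TEAD shRNA. Add an SRF arm if you can afford it.
3. Verify good viability and reduced CYR61 and ANKRD1. Without that reduction, the counts cannot answer your question.
4. Subtract vector counts from YAP counts within each background, then divide the knockdown difference by the control difference. Look at the raw baselines too.

A value near zero supports your conclusion, especially if shRNA-resistant TEAD restores the response. Around one or higher argues against it, while intermediate values suggest partial dependence or incomplete depletion. Until then, write only that the serine 94 region is required.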